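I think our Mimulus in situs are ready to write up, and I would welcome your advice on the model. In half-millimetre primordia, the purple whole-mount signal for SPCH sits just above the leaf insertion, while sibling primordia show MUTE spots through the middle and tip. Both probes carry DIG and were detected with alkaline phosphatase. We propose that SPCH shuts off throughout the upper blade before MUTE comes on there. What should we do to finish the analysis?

Writing this up now could turn two overlapping domains into two separate phases. Your model needs SPCH to be absent from the upper blade, yet sparse expressing cells there are just what a colour reaction can overlook. This is known from very little material, so treat it as a possibility to test.

1. Repeat each DIG hybridization with tyramide detection, which is the decisive change. Quench with hydrogen peroxide, block, and apply mouse anti-DIG and then anti-mouse peroxidase, washing after both. Develop in Alexa Fluor 488 tyramide, keeping the sense controls dark.
2. Leave the primordia in ClearSee plus 1% Calcofluor White for two days.
3. Take confocal stacks that include all the previously pale tissue. Look for granular clusters in epidermal cells, and map their fractional distance along the leaf.
4. If you also want to claim co-expression, combine DIG-SPCH with FITC-MUTE, inactivating peroxidase between the two tyramide reactions. Inspect a dozen or more primordia, and reverse the labels before believing a negative.

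If SPCH cells appear within the MUTE region, revise the model to allow overlap.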